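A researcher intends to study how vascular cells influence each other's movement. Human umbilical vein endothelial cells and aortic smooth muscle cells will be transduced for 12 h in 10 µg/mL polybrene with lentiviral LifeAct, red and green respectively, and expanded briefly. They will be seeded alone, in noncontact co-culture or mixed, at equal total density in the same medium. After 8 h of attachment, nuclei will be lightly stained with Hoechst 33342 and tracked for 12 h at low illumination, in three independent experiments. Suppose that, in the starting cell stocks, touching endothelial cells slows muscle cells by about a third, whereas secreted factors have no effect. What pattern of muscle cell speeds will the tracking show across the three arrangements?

The three arrangements separate two kinds of influence. Muscle cells grown alone provide the baseline. In noncontact co-culture they receive endothelial secretions, and in mixed culture they receive those secretions and can also touch endothelial cells. Because the medium and total density are the same, differences should not arise from nutrition or overall crowding.

The supposed behaviour belongs to the starting stocks, so it is worth asking whether the cells will still behave that way after labelling. Polybrene can stress primary cells, strong LifeAct expression can alter actin dynamics, and Hoechst can be phototoxic under repeated illumination. To change the pattern, however, these treatments would have to nearly immobilise the muscle cells or selectively disable their response to contact. Neither is likely here. The polybrene exposure is conventional and is followed by recovery during expansion, LifeAct-labelled cells ordinarily migrate and form contacts, and both staining and illumination are light. The muscle cells also receive the same treatment in every arrangement, so a modest effect on their speed would shift all three groups together and leave the ratios much the same.

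Eight hours is enough for the cells to attach, spread and meet their neighbours, and twelve hours of tracking is ample for measuring speed. The green label identifies which nuclei belong to muscle cells in the mixture. Since secreted factors have no effect, sharing medium will leave their speed unchanged, while touching endothelial cells will reduce it. The mixed-culture average will approach the full reduction to the extent that muscle cells spend their time in such contact.

The tracking should therefore show similar muscle cell speeds alone and in noncontact co-culture, and slower movement in mixed culture, at about two-thirds of baseline for cells touching endothelium. For illustration, a baseline of 30 µm/h would give roughly 30, 30 and 20 µm/h.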